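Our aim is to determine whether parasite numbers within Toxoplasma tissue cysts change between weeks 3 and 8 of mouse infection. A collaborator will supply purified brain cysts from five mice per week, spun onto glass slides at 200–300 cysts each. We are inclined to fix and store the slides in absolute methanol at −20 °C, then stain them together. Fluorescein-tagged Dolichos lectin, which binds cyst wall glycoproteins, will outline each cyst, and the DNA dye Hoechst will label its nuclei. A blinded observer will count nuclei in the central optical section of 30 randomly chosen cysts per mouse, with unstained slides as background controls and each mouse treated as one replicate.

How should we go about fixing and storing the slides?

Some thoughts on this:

Cold methanol fixes by dehydrating the sample and precipitating its proteins, and it also extracts lipids. That would matter if either stain needed intact membranes. Dolichos lectin, however, recognizes N-acetylgalactosamine on cyst wall glycoproteins. Those sugars are covalently attached to proteins that precipitate in place, and methanol does not cleave them under these conditions. DNA stays behind too, and removing lipids helps Hoechst reach it. The fluorescein is added after rehydration, so it never encounters the solvent.

Dehydration can also shrink or flatten a cyst, as can spinning it onto glass. This could alter how many nuclei fall in the central optical section, but it neither creates nor destroys them. A central section is already an index of parasite number, and both ages receive the same handling. I see no strong reason to expect distortion large enough to manufacture or hide a difference between them.

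Staining everything together could mean that the week 3 slides wait five weeks longer, which would tie storage time to infection age. For that to bias the counts, nuclei would have to become undetectable during the wait. Nucleases and hydrolysis both need water, and absolute methanol at −20 °C offers very little water and slows chemistry generally. It also remains liquid at that temperature, so ice crystals will not disrupt the cysts. Even slight dimming would matter little, since the observer is counting objects rather than measuring brightness.

Finally, some cysts might detach during immersion. Precipitating protein tends to hold spun material on the glass, though, and 200–300 cysts per slide leaves a wide margin over the 30 needed. Loss would have to be substantial and selective to shift the result, and nothing here suggests that.

I am confident that your proposed method suits this measurement. Fix and store the slides in absolute methanol at −20 °C, then rehydrate and stain them together as planned.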